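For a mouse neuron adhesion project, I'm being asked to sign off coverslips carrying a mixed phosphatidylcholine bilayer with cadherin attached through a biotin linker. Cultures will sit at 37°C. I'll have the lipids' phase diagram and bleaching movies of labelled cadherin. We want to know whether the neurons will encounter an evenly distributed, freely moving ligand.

The diagram omits protein, and complete recovery can conceal slowing, as it does for neutravidin on 70:30 DMPC/DPPC. That mixture also gains unexplained nanoscale features upon coupling, though imaging is scant. I can't assume our cadherin surface does or doesn't.

So I'll bleach replicates at 37°C beside cadherin-coated DMPC, with glass, anchors and loading matched, comparing diffusion coefficients and mobile fractions. Evenness matters here, so I'll add AFM at 37°C before and after attachment. I'll sign off only if both measures match within scatter and the coated surface looks uniform.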